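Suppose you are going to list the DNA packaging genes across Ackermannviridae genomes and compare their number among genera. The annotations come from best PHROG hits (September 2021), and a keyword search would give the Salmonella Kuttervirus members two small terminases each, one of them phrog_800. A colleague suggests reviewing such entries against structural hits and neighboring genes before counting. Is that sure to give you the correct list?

**Reliability.** No, it is not certain, because how often this review gives the right answer has not been established. It does give good grounds for removing Kuttervirus phrog_800. That gene lies far from the terminase pair, precedes predicted nucleotide metabolism genes, and encodes a protein whose profile matches deoxynucleoside kinase structures. For other genera and families, run the check and treat relabeling as the first remedy to try.

**Why the count can mislead.** A keyword search counts names. One misnamed family adds a false packaging gene to every genome carrying it, which can look like a conserved feature of a genus. Neither high scores nor repetition among relatives verifies the name.

**Procedure.**

1. Obtain HHblits profiles for the proteins from UniRef30.
2. Confirm the PHROG assignments with HH-suite, requiring at least 80% probability and an E-value no greater than 1e-4. Proteins that fail are of unknown function.
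3. Query pdb70 with labeled and unlabeled proteins alike, taking the first hit above 80% probability and below an E-value of 1e-3.
4. Tally each normally single role per genome. Where there are two small terminases, start with the one separated from the large subunit.
5. Examine the extent of its structural match by eye, and read the annotations on either side.

**Deciding what to count.** Keep a gene on the list if the evidence supports its label, even when a structurally supported gene is oddly placed. Put it in a separate uncertain column if the evidence conflicts, covers only a small domain or cannot be obtained. Move it off the list, under a putative new function, if a broad match and the neighbors concur and another gene supplies the packaging role.

Wherever Kuttervirus phrog_800 has the arrangement described, log it as "putative deoxynucleoside kinase" with its previous label, release and evidence, and count one small terminase for that genome.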